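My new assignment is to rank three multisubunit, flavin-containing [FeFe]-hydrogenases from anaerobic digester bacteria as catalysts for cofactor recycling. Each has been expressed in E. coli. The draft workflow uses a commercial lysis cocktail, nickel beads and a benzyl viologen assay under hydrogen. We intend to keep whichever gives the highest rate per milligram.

I could end up ranking survival during extraction, because detergent lysis can nearly inactivate a complex that still purifies. I will instead sonicate below 10 °C in nitrogen-saturated buffer with 1 mM DTT and 2 mM FMN, flushing the samples with argon. Those precautions can preserve activity, so aeration is a weak argument for the cocktail. The evidence covers only one enzyme, and mine may differ. Before allowing chemical lysis in the screen, I will halve a pellet of each and compare activity per milligram by both routes with identical additives.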